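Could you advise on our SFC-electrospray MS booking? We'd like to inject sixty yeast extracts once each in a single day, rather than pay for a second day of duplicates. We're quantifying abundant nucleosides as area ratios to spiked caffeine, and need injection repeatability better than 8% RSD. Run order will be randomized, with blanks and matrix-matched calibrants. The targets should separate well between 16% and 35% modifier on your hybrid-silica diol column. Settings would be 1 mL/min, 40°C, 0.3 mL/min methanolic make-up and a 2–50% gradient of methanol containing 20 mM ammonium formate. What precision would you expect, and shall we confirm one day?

Abundant nucleosides should give enough signal that ion counting contributes little scatter. Randomization keeps drift from masquerading as biology, blanks reveal carryover, and the methanolic make-up should limit precipitation as the carbon dioxide expands. Sixty extracts plus calibrants can fit into a day with a short cycle.

But can caffeine stand in for a nucleoside? An area ratio cancels only the variation that both peaks share. Caffeine lacks the sugar hydroxyls that retain nucleosides on a diol phase, so it will probably elute early, well before the 16–35% window.

How different is the spray there? At 5% modifier, the source receives roughly 0.35 mL/min of methanol containing 3 mM ammonium formate, assuming no split. Across the target window, it receives about 0.46–0.65 mL/min containing 7–11 mM, with less carbon dioxide. Caffeine would therefore ionize under different conditions and among different yeast components. It would correct injection volume, but could add its own response fluctuations to every ratio.

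For illustration, independent scatter of 5% in a target and 8% in caffeine gives about 9.4% in their ratio. Matrix-matched calibrants correct average response and cannot remove that noise. Duplicates would reduce the uncertainty of each mean, but leave the repeatability of a single injection unchanged, so a better standard is the more direct purchase.

I would not promise better than 8% against caffeine. With coeluting, isotope-labeled nucleosides, around 5% or better is a reasonable expectation, although that remains an estimate until measured on this instrument.

Book one day of single injections, with labeled versions of your targets replacing caffeine in both extracts and calibrants. Start the day with six injections of pooled extract. If the ratios come in below 8% RSD, run the sixty, and if they do not, hold the samples until the spray or injector has been stabilized.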